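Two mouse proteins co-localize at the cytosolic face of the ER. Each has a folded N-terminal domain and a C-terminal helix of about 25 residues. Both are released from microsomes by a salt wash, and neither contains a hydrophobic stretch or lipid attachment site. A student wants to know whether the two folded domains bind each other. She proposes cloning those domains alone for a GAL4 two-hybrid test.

Question 1. When does leaving out the C-terminus of an ER protein pose a special risk in this assay?

Answer. It does so when that end is a transmembrane tail anchor, which may provide the contact or orient the partners. Removing it can abolish the signal. For such proteins, full-length N-terminal fusions are the main test, with anchor deletions run in parallel.

Question 2. Does that concern apply to these proteins?

Answer. It does not. Salt releases them and they have no hydrophobic segment, so they are peripheral proteins whose final helices do not span the membrane. There is no anchor to preserve, and her constructs match her question about the folded domains.

Question 3. How should she proceed?

Answer. She should follow her plan, cloning each domain as bait and prey and confirming expression. She should score histidine and adenine selection beside empty vectors, an unrelated soluble protein and a known positive pair. Growth with clean negatives supports binding, which she can confirm by co-immunoprecipitation. No growth means that binding between these domains was not detected.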